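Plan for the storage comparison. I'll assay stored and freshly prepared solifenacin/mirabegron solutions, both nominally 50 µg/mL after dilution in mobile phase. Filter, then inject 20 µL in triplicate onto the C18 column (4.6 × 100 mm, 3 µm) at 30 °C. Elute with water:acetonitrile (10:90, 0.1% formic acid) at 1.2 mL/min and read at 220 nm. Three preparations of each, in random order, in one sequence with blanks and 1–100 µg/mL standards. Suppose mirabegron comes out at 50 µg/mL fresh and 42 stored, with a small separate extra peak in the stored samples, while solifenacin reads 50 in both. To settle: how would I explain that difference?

You have lost 8 µg/mL of mirabegron, or 16%, which is well beyond normal injection variability. A dilution or injection error should move solifenacin too, and random order within one sequence makes detector drift a poor explanation. The change is specific to mirabegron and to storage.

Could mirabegron have precipitated or stuck to the container or filter? That could lower one drug selectively, but both sets are filtered alike, and solifenacin, itself a lipophilic amine, is fully recovered. Physical loss also would not explain the new peak. Unless you stored a concentrated stock near its solubility limit, it is unlikely to account for much of the difference.

I would also consider whether your strong mobile phase lets breakdown products elute beneath the parent peaks. That is possible, but a product hidden under mirabegron would make you underestimate its loss, so it would not explain the fall. The extra peak's small size is no contradiction either, because products can absorb differently at 220 nm or elute with the solvent front.

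The best explanation is that about 16% of the mirabegron degraded during storage, leaving 84% of the fresh value, while solifenacin showed no detectable loss under the same conditions. The extra peak is probably a mirabegron degradation product. Amide hydrolysis and oxidation are both plausible, but these data do not identify the route. Report it as apparent selective degradation under your stated solvent, time and temperature, and prepare mirabegron solutions fresh. If you need to assign the product, store each drug separately and examine the new peak by LC-MS.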